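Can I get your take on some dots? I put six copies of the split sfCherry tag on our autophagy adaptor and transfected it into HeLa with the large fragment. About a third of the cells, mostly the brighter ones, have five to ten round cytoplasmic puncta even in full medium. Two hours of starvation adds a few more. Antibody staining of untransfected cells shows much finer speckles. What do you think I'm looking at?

Most likely you are looking at condensates or aggregates driven by overexpression, possibly helped along by the six-copy tag. Their preference for bright cells and the finer endogenous pattern both point that way. Adaptors such as p62 already self-associate, so extra protein readily makes larger bodies. The starvation response may be real, but a few extra dots cannot establish that.

There are three possibilities worth separating:

- Too much adaptor is the likeliest. Stain transfected and untransfected cells together with your antibody and plot puncta number against total staining. If the dots appear only above endogenous levels, use five to ten times less adaptor plasmid, topped up with empty vector, or a weaker promoter, and image at about 24 hours.
- The tag array may promote clustering. Compare six copies with one copy and untagged adaptor at matched antibody intensity, and include six copies without the large fragment. If the dots depend on the array or its complementation, reduce the copy number or move the tag to the other end.
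- Some dots may be lysosomes. Adaptors are degraded by autophagy, and Cherry proteins tolerate acid, so red signal can accumulate there. Dots inside LAMP1 rings suggest this, and an acid-sensitive green tag would largely hide them.

I would start with the DNA titration and tag controls on one plate, staining parallel wells for the adaptor, LC3 and LAMP1. LC3 overlap alone will not prove they are autophagosomes, because adaptor aggregates recruit it too.

Then test function in the dimmest usable cells. Compare full medium with two hours in EBSS, each with and without 100 nM bafilomycin A1, counting about 50 cells per condition. A useful reporter should accumulate with bafilomycin and follow the endogenous pattern in untransfected neighbors.

If large dots persist at low expression, knock a single tag or monomeric GFP into the endogenous locus. Until then, use the antibody for your puncta counts.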